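Dear student,

Changing the medium midway through an infection is meant simply to deliver a compound. In Chlamydia-infected cells, though, fresh medium itself curbs the build-up of methyl marks on histones, possibly by resupplying the enzymes that erase them. The solvent control loses signal, and the compound has less room to show what it can do.

Think also of a fungus whose sole copy of a gene has been placed under experimental control. The rebuilding alone can leave it partly defective. If that defect is already near its limit, turning the gene off adds little, and an important gene looks dispensable.

In each, preparing the control spends some of the response that the experiment needs.

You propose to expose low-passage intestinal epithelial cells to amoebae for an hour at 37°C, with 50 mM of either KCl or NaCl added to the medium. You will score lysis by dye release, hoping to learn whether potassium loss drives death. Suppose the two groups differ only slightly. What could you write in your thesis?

Your control has also had something considerable done to it, so a small difference might mean that little killing remained to be prevented. The sodium wells resemble that rebuilt fungus. For reasons not yet established, this much NaCl already blocks most amoebic killing in these cells. Writing "protection is not potassium-selective" would mistake a shared ceiling for equal potency.

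You could say only that the salts behave similarly at 50 mM. To say more, start each near 1.5 mM and double up to 50, scaling killing to wells without added salt. Do likewise with choline chloride, which is also protective, and with potassium sulfate at half the molarity. Subtract spontaneous release for each condition and find the cation concentration giving half-maximal inhibition. If it is similar for both potassium salts and reliably higher for sodium and choline, you can write that protection is potassium-selective.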